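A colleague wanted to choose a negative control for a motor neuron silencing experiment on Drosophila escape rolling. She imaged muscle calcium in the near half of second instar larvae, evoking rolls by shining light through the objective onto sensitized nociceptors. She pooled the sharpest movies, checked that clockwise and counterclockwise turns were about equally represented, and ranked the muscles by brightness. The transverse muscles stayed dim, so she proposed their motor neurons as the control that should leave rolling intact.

These movies cannot justify that control, because they probably cover little of the relaxing phase. Larvae roll toward the side that receives nociceptive input. When stimulus and camera share an objective, around four fifths of rolls show the facing muscles contracting into the C-bend. This happens in either rotation direction, so her balance check offers no protection. Transverse muscles can look silent in that view and yet may brighten near the stretched side in relaxing views. For now, she should call them undetected in the visible phase.

The most useful repair is to obtain the missing view. She can activate the downstream Goro command neurons, which can present either phase, or keep her trigger and collect about six rolls for every relaxing view she needs. About 60 frames per second suits a rotation of roughly 1.6 seconds.

She should then go back to all the movies, including the rejects, and report direction and visible phase as separate counts. Contracting and relaxing views need their own analyses. Brightness alone should give way to a requirement that a muscle both brighten and shorten, backed by tracked ΔF/F in a few recognizable muscles, where the signal should climb toward the bend.

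To compare rolls, she should compute phase = (t − t0)/T, starting when the ventral midline of a middle segment is centered and taking T as the interval to its next centering. Onsets belong to contracting views only, and a muscle lost in the crowded bend has not necessarily stopped working. A sound map will show homologous muscles activating almost together along the body, a ventral-to-dorsal sequence on one flank and the reverse on the other, and mirror images for opposite turns.

Evidence for the size of the bias is limited to one preparation, and its attribution to a light gradient is unproven, so her own tallies should guide collection. She should choose the control only after inspecting both views.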